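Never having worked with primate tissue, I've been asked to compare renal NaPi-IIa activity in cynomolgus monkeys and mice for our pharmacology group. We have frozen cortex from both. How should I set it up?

I'd make brush border membrane vesicles from both species side by side and measure initial sodium-dependent phosphate uptake. Frozen cortex works well, and the same prep suits both. The harder part is assigning uptake to NaPi-IIa, because inhibitor selectivity in mouse may not carry over to monkey.

1. Arrange biosafety approval first. Macaque tissue can carry B virus even after freezing, so expect at least BSL-2, contained homogenisation and an exposure plan.
2. Aim for five or six animals per species, and record age, sex, diet, prior dosing and time to freezing. Dietary phosphate strongly affects NaPi-IIa.
3. Prepare vesicles by magnesium precipitation, using about 0.5 g of monkey cortex and pooling mice if needed (each pool counts as one replicate). Look for roughly tenfold enrichment of a brush border enzyme.
4. Measure uptake by rapid filtration with 0.1 mM radiolabelled phosphate and 100 mM NaCl at pH 7.4 and room temperature, substituting choline chloride for the blank. Start with 20 to 50 µg protein per filter in triplicate, and confirm linearity over 5 to 30 seconds.
5. Include sodium-dependent glucose uptake and a 90 minute equilibrium point to check vesicle quality and volume.
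6. Run full curves with two chemically distinct, selective NaPi-IIa inhibitors, such as PF-06869206 and BAY-767, at matched DMSO. Matching plateaus support the assignment. Ideally, confirm selectivity on each species' expressed IIa, IIb, IIc and PiT-2, and certainly do so if they disagree. Don't use LC-1 as one of the pair, since it also blocks IIb and IIc despite its IIa label. These contribute little in mice but substantially in humans, and possibly monkeys. To estimate their share, run LC-1 in parallel and take its extra inhibition over BAY-767.
7. Vary phosphate from about 0.02 to 1 mM for Km and Vmax, and report total and inhibitor-sensitive uptake separately.

If the group mainly wants compound potency across species, cells expressing each orthologue are cleaner. If the vesicles prove leaky, targeted proteomics with shared IIa-specific peptides gives you abundance, though not activity.

Practise on spare mouse tissue first, comparing fresh with frozen, so you know what freezing costs before thawing any monkey cortex.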